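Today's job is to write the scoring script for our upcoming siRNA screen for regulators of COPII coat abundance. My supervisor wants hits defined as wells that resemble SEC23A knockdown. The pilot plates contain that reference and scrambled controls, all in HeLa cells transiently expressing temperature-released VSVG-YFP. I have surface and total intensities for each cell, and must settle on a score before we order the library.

Score each expression class separately, and call hits on high expressers. Averaging whole wells or capping brightness could shrink my reference effect from roughly 30% toward 10%, since SEC23B probably compensates under light loads. Similar hits would then disappear.

I'll cut at each replicate's control 40th and 80th percentiles of total YFP, keeping the brightest cells. For each class, the script will divide the well's median background-corrected surface/total ratio by the control's. The expected effects are only loosely established, so I'll first check that the pilot's transport curves diverge with increasing expression.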